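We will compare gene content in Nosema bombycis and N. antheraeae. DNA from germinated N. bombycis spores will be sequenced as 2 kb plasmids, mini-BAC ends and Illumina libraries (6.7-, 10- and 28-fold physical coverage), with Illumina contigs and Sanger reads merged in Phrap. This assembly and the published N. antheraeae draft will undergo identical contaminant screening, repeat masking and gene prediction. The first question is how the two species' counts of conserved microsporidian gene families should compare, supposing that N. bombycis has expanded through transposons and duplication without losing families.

The two species should have about the same number of conserved families, with N. bombycis having more copies within some of them. Duplication adds members to existing families, and transposons are masked before counting.

Could missing sequence distort this comparison? It would have to remove every copy of many families. With three complementary libraries, the main losses should be collapsed repeats and near-identical duplicates, which shorten an assembly while leaving the families represented. Conserved genes lie mostly in readily assembled sequence, and both drafts receive the same annotation. We will therefore read closely matching counts as a shared core repertoire, treating a handful of differences as normal for draft genomes.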